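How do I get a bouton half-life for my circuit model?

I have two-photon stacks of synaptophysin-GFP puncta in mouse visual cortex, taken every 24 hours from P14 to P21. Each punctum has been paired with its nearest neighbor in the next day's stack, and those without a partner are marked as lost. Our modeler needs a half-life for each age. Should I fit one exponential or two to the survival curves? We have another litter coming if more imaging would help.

Best answer: Fit neither, because your curves describe how long a position stays occupied. Young presynaptic puncta move, split and merge within minutes, so a surviving punctum can be scored as lost. Your half-lives would come out too short, probably most of all at P14. Large puncta move too, so a size cutoff won't rescue the fit, and a wider search radius picks up neighbors.

Give your modeler two other inputs.

From the existing stacks, count puncta in the same volume with fixed detection settings, dropping sessions with bone regrowth or shifted punctum brightness. Calculate D = count/volume and net percentage change, 100 × (D₂ − D₁)/D₁, for each field.

In the next litter, record stacks every 30 seconds for up to 30 minutes at each age. Track individuals only in these movies, reporting the fraction moving within a fixed window and the rates of splitting and merging.

Neither input yields a half-life over days, so treat that parameter as unknown. The size of the daily matching error hasn't been measured, but your movies will show how readily puncta leave your matching radius.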